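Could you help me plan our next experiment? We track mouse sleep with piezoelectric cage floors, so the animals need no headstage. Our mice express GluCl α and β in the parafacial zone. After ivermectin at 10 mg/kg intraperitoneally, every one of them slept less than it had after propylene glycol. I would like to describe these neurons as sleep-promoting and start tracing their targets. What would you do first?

Hold that claim, because 10 mg/kg ivermectin alone can increase wakefulness and cut NREM and REM sleep, whichever sensor records it. Repeat at 5 mg/kg, adding mice that express only β and therefore lack working channels. Dropping to 2.5 mg/kg risks losing the silencing effect. This narrow window rests on limited evidence, so verify that control sleep stays steady, using EEG/EMG to resolve REM, and that your target cells become less active. Then subtract the controls' ivermectin-minus-vehicle change from that of the two-subunit mice, and test the group × treatment interaction.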